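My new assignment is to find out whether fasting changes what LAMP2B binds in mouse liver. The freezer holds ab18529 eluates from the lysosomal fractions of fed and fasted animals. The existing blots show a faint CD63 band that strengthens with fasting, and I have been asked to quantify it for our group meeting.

Ordinarily I would normalize CD63 to pan-LAMP2, but that lumps the isoforms together. Ab18529 can collect a good deal of LAMP2A, which associates with CD63 and Alix, so the increase might just reflect more captured LAMP2A. That concern comes from human cells and needs checking here. I will first blot these eluates with an antibody specific for mouse LAMP2A. If it shows up, I need to repeat with LAMP2A-only knockout material that retains LAMP2B and CD63. I will credit LAMP2B only if CD63 still comes down there and drops out without LAMP2B.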